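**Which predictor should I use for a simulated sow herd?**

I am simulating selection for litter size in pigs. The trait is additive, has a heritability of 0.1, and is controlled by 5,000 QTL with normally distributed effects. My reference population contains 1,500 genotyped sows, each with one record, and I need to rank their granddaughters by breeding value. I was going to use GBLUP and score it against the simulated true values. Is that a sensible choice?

**Best answer:** Your 5,000 QTL settle this, so go ahead with GBLUP. With only about 50 QTL, a tuned random forest can beat it on an additive trait, especially with a small reference population and low heritability like yours. Trees can then concentrate on markers near a few large loci. That advantage disappears as QTL are added, while GBLUP's accuracy barely changes. Your variance is spread thinly, which suits GBLUP's equal prior variance for every marker. Fit it to the sows and correlate the granddaughters' predictions with their true breeding values.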